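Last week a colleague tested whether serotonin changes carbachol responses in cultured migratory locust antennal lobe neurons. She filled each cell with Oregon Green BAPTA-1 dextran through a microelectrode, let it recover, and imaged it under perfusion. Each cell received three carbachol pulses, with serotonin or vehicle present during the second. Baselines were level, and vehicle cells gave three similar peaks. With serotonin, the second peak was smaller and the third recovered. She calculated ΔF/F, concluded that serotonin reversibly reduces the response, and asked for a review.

The indicator was a dextran conjugate delivered through an electrode, which puts it directly in the cytosol and keeps it there well over a recording. Small or shrinking signals in cultured locust neurons deserve suspicion after bulk loading with AM esters, because these cells rapidly sequester and extrude several of those dyes. In that setting, one starts with Cal-520 AM and confirms the signal with an ionophore. Her cells never received an AM ester, and injection is already the established way around that difficulty. She should keep her dye and finish the ordinary analysis.

1. Draw a region over each soma and subtract the intensity of a nearby cell-free area in every frame.

2. Average the resting signal before any treatment to obtain F₀, and convert the trace using ΔF/F = (F − F₀)/F₀.

3. Measure each amplitude as the peak minus the level immediately before that pulse, using the same time windows throughout.

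4. Divide the second and third amplitudes by the first. Each neuron then serves as its own reference, which reduces the influence of differences in filling.

5. Compare the second-pulse ratios between serotonin and vehicle to estimate the effect, and compare the third-pulse ratios to assess recovery. Give confidence intervals, and account for cells that share a dish or preparation.

6. Show individual cells and representative traces, and apply the same exclusion rules for impalement damage to both groups.

Her controls already support the interpretation. Similar peaks in vehicle argue against rundown or desensitization, and progressive loss of indicator would not explain a response that returns after washout. Provided the group comparison bears out the traces, she can report that serotonin reversibly reduces the carbachol-evoked calcium rise in these cells. No new loading experiments are needed.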